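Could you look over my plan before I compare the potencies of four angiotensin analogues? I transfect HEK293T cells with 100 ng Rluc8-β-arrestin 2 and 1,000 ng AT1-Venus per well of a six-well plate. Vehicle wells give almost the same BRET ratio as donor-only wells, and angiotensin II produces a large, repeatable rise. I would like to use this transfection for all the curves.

Rejecting this transfection just because receptor is in excess would discard a working assay. Excess becomes a problem when a constitutively active receptor recruits arrestin beforehand, raising the baseline and shrinking the agonist response. Your vehicle wells sit at the donor-only level, so there is no appreciable pre-recruitment to remove.

Keep your DNA amounts. Run full dilution series with angiotensin II as the reference on each plate, divide acceptor by donor emission, subtract the vehicle ratio, and fit each curve for its EC50 and maximum.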